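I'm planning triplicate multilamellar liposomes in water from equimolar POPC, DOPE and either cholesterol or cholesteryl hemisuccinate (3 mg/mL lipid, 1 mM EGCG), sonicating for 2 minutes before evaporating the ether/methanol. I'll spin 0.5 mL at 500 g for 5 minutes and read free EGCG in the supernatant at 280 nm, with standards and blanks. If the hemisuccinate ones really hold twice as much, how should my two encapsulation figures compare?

I need the spin to remove both kinds of liposome, so I'll check what it can do. Hydrated vesicles are barely denser than water. Allowing a difference of roughly 0.01–0.02 g/mL, a 1 µm vesicle moves only about 1–2 mm in five minutes at 500 g, and a 200 nm one hardly moves. With around a centimetre of liquid, I will mainly collect large clumps.

Then I ask what else the hemisuccinate does. Its carboxyl group makes the membranes negatively charged, and plain water provides almost no screening. Those vesicles will repel one another and tend to be smaller and less tightly layered, especially after sonication. The neutral cholesterol vesicles can aggregate, helped by EGCG bridging, and should pellet more readily.

EGCG in suspended vesicles still absorbs at 280 nm, so I would count it as free. Blanks can approximately correct the scattering, but cannot remove that absorbance.

I therefore wouldn't expect a twofold difference. Both figures should be too low, with the hemisuccinate figure hit harder, probably matching or falling below the cholesterol one and possibly approaching zero. I'd separate free EGCG by ultrafiltration or equilibrium dialysis, checking recovery with EGCG alone and confirming that the free fraction contains no lipid.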